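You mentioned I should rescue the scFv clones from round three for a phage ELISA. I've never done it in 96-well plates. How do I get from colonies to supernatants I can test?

Grow a master plate, infect a copy with helper, and harvest after overnight expression. This assumes an ampicillin-resistant, lac-driven phagemid in TG1.

1. Pick colonies into 150 µL of 2xYT with 100 µg/mL ampicillin and 2% glucose in round-bottom plates. Include uninoculated wells, an irrelevant clone and a known binder if available. Shake overnight at 30 °C.
2. Transfer 2 to 5 µL into 200 µL of the same medium in a deep-well plate. Freeze the master at −80 °C with 15% glycerol.
3. Shake at 37 °C to about OD600 0.5, usually two hours or so.
4. Add about 10⁹ pfu of M13KO7 per well. Stand for 30 minutes at 37 °C, then shake for 30 to 60.
5. Spin at 2,000 g for 10 minutes and remove the medium thoroughly, because leftover glucose suppresses display.
6. Resuspend in 400 µL of 2xYT with ampicillin and 50 µg/mL kanamycin, without glucose. Shake overnight at 30 °C under a breathable seal.
7. Spin again and mix the supernatant 1:1 with 4% milk in PBS. No PEG precipitation is needed.

Test 100 µL on both antigen and control wells, detecting with anti-M13 HRP. Sequence clones giving at least three times their control signal. If everything is blank, coat some supernatant directly and probe for M13 to check that the rescue worked.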